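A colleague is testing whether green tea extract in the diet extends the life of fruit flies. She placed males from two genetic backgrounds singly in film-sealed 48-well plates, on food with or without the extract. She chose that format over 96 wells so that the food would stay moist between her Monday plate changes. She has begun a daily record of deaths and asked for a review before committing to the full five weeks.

I would switch to 96-well plates and replace them every 2–3 days in all groups. Under film, the greater danger appears to be condensation rather than dry food. Backgrounds tolerate droplets unequally, so accidental deaths could hide a benefit of the extract in one of them. Frequent replacement improves survival in susceptible strains, whereas roomier wells do not and may harm old flies. The role of water is unproven, so she should note wet corpses and check whether the daily death rate climbs between changes and drops after each one.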